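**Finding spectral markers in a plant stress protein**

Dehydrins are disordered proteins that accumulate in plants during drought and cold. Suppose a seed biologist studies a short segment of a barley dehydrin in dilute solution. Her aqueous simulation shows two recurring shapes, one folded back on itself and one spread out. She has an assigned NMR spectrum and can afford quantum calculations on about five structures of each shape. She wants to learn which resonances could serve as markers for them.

A model suited to reproducing a spectrum is not always suited to detecting a difference. Surrounding the peptide with individual water molecules improves amide proton shifts, which a continuum underestimates. Yet those molecules sit differently in every structure, and in a sample of five their influence appears as noise large enough to obscure most markers. The continuum's error is largely the same for both shapes and drops out on comparison. Continuum solvent alone is therefore the better starting point.

The work begins by choosing an exemplar of each shape and the four frames nearest to it, within approximately 2 Å RMSD. Each is relaxed semiempirically, for instance by PM7, with its first hydration shell immobilized. All water is then erased.

Empirical programs (UCBShift-X, SPARTA+ and PPM) are applied first, since their resolving power is commonly equal or superior to that of DFT. DFT extends the coverage to other nuclei. A suitable recipe is GIAO with ωB97X-D3/cc-pVDZ in COSMO at ε = 78.4. Long chains are handled residue by residue, in capped fragments that include every residue within 4 Å. A shielding σ becomes a shift through δ = σ(reference) − σ + δ(reference).

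Each nucleus then receives the score S = |Δ| / √[(v_A + v_B)/2], where Δ is the difference in mean shift and v is the variance within a shape. A marker must exceed 3.29, and most nuclei do not. Examining Δ and v individually shows why a candidate failed. The search must be exhaustive, because atom type does not foretell success and backbone φ changes do so only weakly.

The strongest markers recur across methods. Amides that exchange a solvent hydrogen bond for an intramolecular one are less secure, since their error depends on shape. The observed spectrum, being a population average, checks only overall offsets.

This guidance has a slim basis, laboratories have had varying success with it, and clean separation is not proof of accuracy. Readers should compute a handful of residues under both solvent treatments and compare the variances themselves.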